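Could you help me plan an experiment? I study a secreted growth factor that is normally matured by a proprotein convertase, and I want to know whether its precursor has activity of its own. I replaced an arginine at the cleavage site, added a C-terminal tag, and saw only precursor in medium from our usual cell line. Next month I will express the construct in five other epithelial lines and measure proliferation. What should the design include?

Validate the mutant in all five lines first, because their proteases may cut where your usual line's do not. How often this happens is unknown.

Search the entire precursor, mature domain included, for two arginines with two residues between them. These are possible backup sites.

Express empty vector, wild type and mutant in each host, keeping your original line as a control. Blot reduced conditioned medium for the tag, and compare mature/(mature + precursor) within each line. Attribute proliferation changes to the precursor only where mature-sized protein is negligible. Elsewhere, switch hosts or redesign the construct.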